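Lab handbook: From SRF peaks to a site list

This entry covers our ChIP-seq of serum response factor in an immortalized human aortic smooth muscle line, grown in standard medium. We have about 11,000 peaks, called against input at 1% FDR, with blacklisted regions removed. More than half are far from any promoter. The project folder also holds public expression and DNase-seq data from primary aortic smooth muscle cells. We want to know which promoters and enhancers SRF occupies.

SRF normally occupies open chromatin, yet nobody has checked whether those many distal peaks are accessible. Even at 1% FDR, a quarter or more of calls can lie in closed chromatin, and these largely fail validation.

1. Use the primary cell DNase regions, because a close relative of our line is adequate.
2. Trim each peak to its most enriched 250 bp, so that its flanks cannot create accidental overlaps.
3. Keep only windows directly overlapping a DNase region, and save the others separately. This step matters most, since significance against input does not establish binding.
4. Count losses separately for promoter peaks (within 500 bp of a transcription start site) and distal peaks, because doubtful calls mainly inflate the enhancer list.
5. Run qPCR in two independent ChIPs on 10 to 15 random regions each from kept peaks, dropped peaks and open regions without peaks. Only kept peaks should commonly reach twofold over negative controls. Direct evidence on dropped peaks is limited, so reconsider the map or filter if ours often pass.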